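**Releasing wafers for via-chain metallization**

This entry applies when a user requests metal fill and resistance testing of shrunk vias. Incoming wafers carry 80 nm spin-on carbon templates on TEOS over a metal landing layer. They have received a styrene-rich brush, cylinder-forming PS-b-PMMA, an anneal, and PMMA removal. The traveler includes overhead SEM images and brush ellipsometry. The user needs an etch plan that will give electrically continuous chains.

Continuity depends on clearing all the polymer beneath each hole, and neither supplied measurement shows how much there is. The brush can make carbon prefer PS while TEOS continues to prefer PMMA. PMMA blocks then line the floor, their PS partners gather above them, and the cylinder stops on a PS plug. A descum sized for the brush leaves that plug masking the oxide.

1. Prepare carbon and TEOS coupons, each with and without the production brush. Composition alone does not establish how a brush behaves on different materials.

2. Apply lamellar PS-b-PMMA at 1.25 times its period L0, anneal, and view optically. Symmetric wetting favors nL0 and asymmetric wetting favors (n + 1/2)L0, for integer n. With PS on top, islands therefore mark a PS-wetting substrate and holes mark a PMMA-wetting one. Compare with bare oxide, which prefers PMMA, because hot anneals bring the top surface close to neutral.

3. Read the wall and floor results together. PS-wetting walls around a PMMA-wetting floor warn of tens of nanometers of residue that acetic acid cannot remove. A neutral or PS-wetting floor may reduce it, but that remedy rests on simulation and needs a cross section to confirm it. This guidance does not cover PMMA-wetting walls.

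4. Measure the residue, including brush, by cross-sectional TEM. Repeat whenever geometry, fill level, or grafting changes, since the thickness may change too.

5. Specify directional oxygen plasma for the residue thickness divided by the in-hole etch rate, plus overetch. Oxygen also consumes the mask, so confirm that enough will remain for the fluorocarbon etch.

6. Etch a pilot piece, strip it, and verify hole opening and diameter in the oxide before releasing the lot. A properly cleared plug need not spoil the diameter, whereas one blocked via breaks a chain.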